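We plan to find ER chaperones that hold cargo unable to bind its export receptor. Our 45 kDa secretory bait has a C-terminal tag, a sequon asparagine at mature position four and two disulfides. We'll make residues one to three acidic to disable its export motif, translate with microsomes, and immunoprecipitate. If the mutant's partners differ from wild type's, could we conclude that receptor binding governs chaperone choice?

You would be trusting one variant to lack just one property. Neighbouring functions often depend on the same residues, so the intended defect gets blamed for an unintended one. One polymerase mutant chosen for losing RNA cap binding also loses a host partner, which probably explains some of its faster movement in the nucleus.

Your bystander is the glycan. Some chaperones recognise glycans, so you could credit the receptor with a sugar's work.

Wild type can be glycosylated even with a working receptor-binding motif beside the site. Yet acidic residues between the cleavage site and that intact sequon can block glycosylation while cleavage proceeds. Labs report mixed results, so test your bait.

Change the acceptor asparagine to glutamine in both constructs, and compare all four proteinase K-protected products on a long gel run. A mutant that runs with both standards, 2–3 kDa below wild type, and stays put after Endo H lacks the glycan. In that case, compare chaperone partners between the two glutamine constructs before crediting the motif.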